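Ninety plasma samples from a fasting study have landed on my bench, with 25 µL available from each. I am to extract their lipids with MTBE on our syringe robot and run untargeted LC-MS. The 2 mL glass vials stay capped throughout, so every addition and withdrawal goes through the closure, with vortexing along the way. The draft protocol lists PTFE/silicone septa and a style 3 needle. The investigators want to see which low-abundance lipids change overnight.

Each spectrum will reflect everything the MTBE touches, and once a septum is pierced, that includes all its layers. Successive punctures will fracture the PTFE, and vortexing will rinse polysiloxanes from the silicone into my extract. They can suppress the faint lipids I need and draw away fragmentation scans.

My most important edit is therefore to specify plain PTFE discs with no elastomer. That should reduce those peaks by roughly two orders of magnitude. The blunt style 3 needle must go too, because it can core the discs. I will fit a conical side-port style 5.

My sequence will be as follows:

1. I will add labeled internal standards and bring each 25 µL of plasma to 800 µL in 50% methanol.
2. The robot will add 750 µL of MTBE. After vortexing and centrifuging, it will collect about 520 µL of upper phase.
3. It will repeat the extraction with 600 µL of pure MTBE and collect about 860 µL. Omitting this round would lose phospholipids and lysophospholipids, and a premixed MTBE/methanol/water solvent could separate in the reservoir.
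4. I will adjust both withdrawals to the layers I actually see, leaving about 100 µL of organic phase at the end to stay clear of the interface.
5. Since the discs cannot reseal, I will keep waiting vials at about 4°C and process them promptly. Anything for storage gets an intact cap.

The expected improvement rests on limited evidence and concerns contaminant intensity, so I cannot promise extra identifications. Before touching the study samples, I will send blanks under both closures through every puncture and vortex, then compare the series spaced by 74.019 Da. I will inspect for debris and leaks, and weigh pierced vials over my longest wait. Finally, I will use pooled plasma to measure recovery, linearity, precision, and carryover, expecting the lowest recovery for triglycerides and cholesterol esters.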